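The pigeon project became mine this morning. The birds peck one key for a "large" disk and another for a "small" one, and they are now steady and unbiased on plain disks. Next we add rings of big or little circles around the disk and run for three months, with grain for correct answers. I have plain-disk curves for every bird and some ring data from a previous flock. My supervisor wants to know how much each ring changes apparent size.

A quick average over those months would probably understate the illusion. If grain follows true diameter, the birds can learn a separate cutoff for each ring that offsets what they see. Feeding every borderline trial wouldn't rescue me, nor would feeding none or a random half, since the leftover mistakes would still run mostly one way.

So my cutoff has to track their perception from the first day with rings. I'll keep plain disks mixed in and fit

Pr(large) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is diameter minus the trained cutoff, Φ the cumulative normal, λ lapses, S_c noise, D a shared key preference, and P_c the ring's shift, zero for plain disks.

The old flock supplies priors, widened for variation between birds and days. Once all conditions have appeared, I'll update after each choice, paying "large" above the posterior mean of P_c and "small" below. D stays out so that key habits lose grain.

I can't assume this works in pigeons. I'll try simulated learners with priors two standard deviations wrong, then watch the real estimates for shrinkage.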